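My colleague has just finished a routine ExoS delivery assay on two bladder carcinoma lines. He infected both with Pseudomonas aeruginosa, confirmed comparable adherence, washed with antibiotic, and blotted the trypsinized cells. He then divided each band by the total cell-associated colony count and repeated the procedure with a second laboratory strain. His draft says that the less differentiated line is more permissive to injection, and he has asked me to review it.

The claim needs a measurement of uptake. Equally adherent lines can internalize very different numbers of Pseudomonas, and trypsin leaves the effector from those bacteria untouched. His denominator merges internal with surface bacteria, so it cannot remove their contribution.

I would ask for slides infected exactly as for the blots, plus an earlier set before cells round. He should stain surface bacteria, fix and permeabilize, and restain all bacteria in a different color. Bacteria lacking the first stain are internal. He should count both classes in roughly 150 cells per condition across independent infections. Each strain needs its own counts, because ExoS itself affects uptake.

The decisive comparison is whether the between-line band ratio follows the internal count ratio. He should also plot signal against uptake and see whether conditions with matching uptake give matching bands. A stronger band without more RalA shifting would be another warning.

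If signal tracks uptake, the draft should say that more cell-associated ExoS accompanies more internalization, leaving extra injection unresolved. If uptake is similar or negligible, his reading remains reasonable.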